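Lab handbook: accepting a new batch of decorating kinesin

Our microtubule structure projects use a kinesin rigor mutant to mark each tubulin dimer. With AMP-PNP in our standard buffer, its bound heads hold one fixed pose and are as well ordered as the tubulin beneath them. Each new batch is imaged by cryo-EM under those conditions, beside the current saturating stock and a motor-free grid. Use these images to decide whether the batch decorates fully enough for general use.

Use the 80 Å layer line for this check. That score becomes misleading when a mutation or nucleotide leaves motors attached but mobile, because disorder then passes for poor coverage. Although our reagent is a mutant, it holds a fixed pose under these conditions, so its signal tracks occupancy.

1. Pick intact microtubules whether or not they appear coated, because choosing the best ones would flatter a poor batch. Log how many were damaged.
2. Take equal numbers of segments from each grid, with matching protofilament number and similar defocus, because these also affect the spectrum.
3. Sum the power spectra and measure the 80 Å intensity above the local background. Individual segments are too noisy to score reliably.
4. Compare the batch with both references, which define the empty and full ends of the scale. Expect half occupancy to give roughly a quarter of the full signal, since the dependence is approximately quadratic.
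5. Accept the batch if it falls within the usual spread of the saturating stock. Otherwise, recheck its concentration or purify it again, because a weak line from this reagent means empty sites.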